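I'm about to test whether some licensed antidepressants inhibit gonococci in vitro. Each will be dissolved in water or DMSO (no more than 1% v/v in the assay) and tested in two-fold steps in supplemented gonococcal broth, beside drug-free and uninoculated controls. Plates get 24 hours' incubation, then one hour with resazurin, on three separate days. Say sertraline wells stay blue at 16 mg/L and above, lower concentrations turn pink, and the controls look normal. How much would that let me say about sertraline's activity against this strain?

Resazurin turns pink when metabolically active cells reduce it, so a blue well contains too little activity to convert the dye within an hour. After 24 hours, with pink drug-free wells and blue uninoculated wells, the natural explanation is that the gonococci failed to grow.

The solvent deserves consideration, since gonococci are delicate and DMSO inhibits growth at sufficient concentration. To explain this result, however, 1% or less would have to suppress growth almost completely, whereas little or modest slowing is likely. Sertraline hydrochloride is also soluble enough to be prepared in water, which would remove the issue. If DMSO is used at a constant level, the pink wells at lower drug concentrations already show that it is tolerated. If it is diluted along with the drug, matching a drug-free control to the highest level settles the point.

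Sertraline could also suppress dye reduction without preventing growth, since cationic amphiphiles can disturb membrane energetics. Yet cells would have to multiply for a day while retaining almost no reducing activity, which is unlikely. Slight growth below the dye's detection threshold is more plausible, and might move the endpoint by roughly one dilution without changing the interpretation.

If the pattern holds across the three days, it supports the statement that sertraline inhibits this strain in vitro, with a resazurin-based minimum inhibitory concentration of 16 mg/L in this broth at 24 hours, subject to the usual two-fold uncertainty. It does not distinguish killing from growth arrest, which would require viable counts from the blue wells, and it does not establish a mechanism or activity against other strains. Nor does it imply that ordinary dosing would treat gonorrhoea, since 16 mg/L is roughly a hundred or more times typical plasma concentrations, and most circulating sertraline is protein-bound.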